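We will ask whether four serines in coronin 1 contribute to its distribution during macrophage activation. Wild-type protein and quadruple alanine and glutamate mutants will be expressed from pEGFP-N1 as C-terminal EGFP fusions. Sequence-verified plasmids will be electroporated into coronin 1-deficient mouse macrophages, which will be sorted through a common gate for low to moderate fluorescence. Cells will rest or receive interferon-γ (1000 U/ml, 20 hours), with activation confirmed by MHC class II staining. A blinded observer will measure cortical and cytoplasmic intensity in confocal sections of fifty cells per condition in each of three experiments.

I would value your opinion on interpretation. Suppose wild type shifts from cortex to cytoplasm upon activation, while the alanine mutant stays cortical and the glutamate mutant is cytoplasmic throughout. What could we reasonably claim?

Let's draw three rows: wild type moves, alanine stays at the cortex, and glutamate is already in the cytoplasm. We have no endogenous coronin 1 to form mixed trimers with our constructs, expression is roughly matched, and MHC class II tells us the cells responded.

We might first worry about EGFP, which adds about 27 kDa near the C-terminal coiled coil. Could it misplace the protein or stop it moving? Our wild-type fusion reaches the cortex and leaves on activation, so the tag permits both behaviours. All three constructs carry the same tag, and to explain our pattern it would have to create opposite effects in the two mutants. It could shift the absolute ratios somewhat, but it is unlikely to produce those differences.

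Next we ask whether four glutamates might simply destabilise the protein, giving diffuse fluorescence. With that row alone we would hesitate, and a blot showing intact fusion would be useful support. But the alanine mutant independently shows normal cortical targeting with a failure to relocate. Opposite outcomes from blocking and mimicking phosphorylation are most simply explained by a charge-dependent switch.

So we can reasonably claim that one or more of these serines is required for the interferon-γ-induced redistribution of coronin 1, and that glutamate at these positions is sufficient to make it cytoplasmic without activation. That supports a model in which phosphorylation releases coronin 1 from the cortex. We have not yet shown that the sites are actually phosphorylated, which of the four matter, or which kinase acts on them.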